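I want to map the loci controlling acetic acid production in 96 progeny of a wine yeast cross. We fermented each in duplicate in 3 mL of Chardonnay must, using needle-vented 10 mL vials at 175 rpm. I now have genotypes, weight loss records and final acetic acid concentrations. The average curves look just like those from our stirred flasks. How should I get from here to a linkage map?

In vials this small, shaking makes replicates disagree and shifts acetic acid, probably through oxygen uptake. At 5 mL it usually lowers acetic acid, but at 3 mL it pushes both acetic acid and acetaldehyde far beyond wine levels, even when mean CO2 curves match larger shaken vessels. Your map could miss real loci or reflect aeration response, so settle the phenotype first.

1. Compare your values with wine's usual 0.2–0.6 g/L, and assay acetaldehyde, normally 20–80 mg/L. Widespread excess of both suggests too much air.
2. Pilot four strains, including the parents, with six replicates each under your conditions and in 5 mL left static. The latter is the most repeatable setup tested, but results elsewhere are mixed.
3. Calculate each trait's coefficient of variation (100 × standard deviation / mean) within strains, then average across strains. Total these separately for kinetics and metabolites.
4. Referment the progeny under the condition with the lowest totals, most likely static.
5. Confirm residual sugar below 1.5 g/L, then map the new strain means.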